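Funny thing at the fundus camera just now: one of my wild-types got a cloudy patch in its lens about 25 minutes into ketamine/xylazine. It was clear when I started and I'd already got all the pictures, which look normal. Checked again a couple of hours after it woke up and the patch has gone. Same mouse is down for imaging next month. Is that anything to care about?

No, that's almost certainly the reversible lens clouding that mice commonly get under ketamine/xylazine. They stop blinking, the eyes protrude and the tear film evaporates, which changes the fluid around the front of the lens, and getting cold adds to it. Onset at 25 minutes and clearing after recovery are both typical. Today's pictures were taken before it appeared, so you can use them, and the mouse can stay on next month's list.

It is worth preventing, though, because in a longer session it can blur fundus images and weaken the OCT signal:

1. Dilate about 10 minutes before anaesthesia and have the camera ready, so you can aim to finish within 15 to 20 minutes of induction.
2. Put lubricant on both eyes as soon as the mouse is down, using something optically clear such as 0.3% hypromellose gel. The eye waiting its turn is the one that tends to get forgotten, and a small contact lens protects it well.
3. Keep the mouse on a warming pad at about 37°C during imaging and recovery.
4. Apply eye ointment once you've finished, and keep the eyes covered with it until blinking returns. If your protocol allows, atipamezole at about 1 mg/kg reverses the xylazine and shortens recovery.

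If clouding starts before you have your pictures, rewet the eye and check the warming. It rarely clears quickly enough to rescue that session, so it's usually best to let the mouse recover and try again in a few days. For routinely long sessions, isoflurane tends to cause less clouding, although the eyes still need lubricating.

Just note the episode in the mouse's record and glance at the eye before anaesthetizing it next month. An opacity already present while it's awake, or a red or squinting eye, would be worth showing the vet, since drying can occasionally injure the cornea. Otherwise, carry on as planned.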